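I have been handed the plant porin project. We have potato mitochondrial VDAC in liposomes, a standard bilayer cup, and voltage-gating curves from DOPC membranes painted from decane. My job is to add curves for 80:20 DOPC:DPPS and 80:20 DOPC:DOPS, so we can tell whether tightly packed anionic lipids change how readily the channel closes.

What must reach the aperture is DPPS, and it barely dissolves in decane. Painting could give me no membrane or, worse, a good one short of DPPS. I cannot rely on warming or chloroform premixing, and using only DOPS would discard the packing question. So I will deliver the lipids from water and add decane last.

I will make a 30 mM aqueous suspension, combine 5 µL with 1 µL of VDAC liposomes, and place the drop over the hole. The cup lies horizontally under vacuum for an hour. Then I mount it promptly, put buffer inside, and press on the top until a little passes through the dried plug. After filling the other side, I reseal with a brush carrying only decane, watch the capacitance for thinning, and wash out loose material. The DOPS membranes and fresh DOPC controls get identical treatment.

This recipe comes from SNARE work, so VDAC may not survive drying. I will first check its conductance and gating in DOPC against our existing records. Even a perfect seal will not prove that DPPS is present.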